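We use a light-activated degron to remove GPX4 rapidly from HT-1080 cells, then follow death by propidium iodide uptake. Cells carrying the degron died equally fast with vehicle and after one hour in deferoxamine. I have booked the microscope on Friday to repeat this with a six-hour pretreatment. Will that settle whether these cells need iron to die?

Best answer: Such curves can arise when sudden GPX4 loss kills through intracellular iron, which poorly permeable deferoxamine probably misses. It may spare neighbors, but extra hours are unlikely to save degron cells.

On Friday, add 100 µM 2,2′-bipyridyl, which crosses membranes, before illumination and keep it present. Identify degron cells beforehand and score them separately against 0.1% DMSO controls. Their rescue supports iron dependence despite deferoxamine's failure. Evidence is limited and labs disagree, so test both chelators yourself, including a dark bipyridyl well for toxicity.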